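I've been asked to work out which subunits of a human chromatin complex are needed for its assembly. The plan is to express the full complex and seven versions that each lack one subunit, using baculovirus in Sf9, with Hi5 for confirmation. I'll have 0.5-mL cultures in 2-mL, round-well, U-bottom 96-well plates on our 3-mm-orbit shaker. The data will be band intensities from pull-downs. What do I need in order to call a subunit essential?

I'll be drawing conclusions from missing bands, so I need dependable expression first. A struggling culture could push a partner below detection and look like failed assembly.

That makes the shaker setting my first decision. My instinct is to treat infected cells gently, but under 1,200 rpm in these plates, Hi5 and infected Sf9 can settle. I'd be risking variable Sf9 results and poor growth in the very line meant to confirm them. Watching healthy Sf9 multiply at a lower speed wouldn't reassure me, because a cell that swells by a quarter in diameter at the same density falls about 60% faster.

So I'll set 1,200 rpm, which supports expression in both lines at my volume, and hold it through infection to harvest. Each plate will carry replicate wells and the complete complex. I'll check the lysates for each remaining subunit and normalize the pulled-down partners to the bait.

I'll call a subunit essential when leaving it out repeatedly removes partners from the pull-down while they and the bait remain present in the lysate.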